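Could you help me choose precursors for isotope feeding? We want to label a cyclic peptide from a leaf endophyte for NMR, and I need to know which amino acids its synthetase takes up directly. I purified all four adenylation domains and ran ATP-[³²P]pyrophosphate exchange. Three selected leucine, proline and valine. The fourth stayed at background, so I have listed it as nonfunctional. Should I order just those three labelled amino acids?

Your counts arise when an enzyme makes an aminoacyl adenylate and then runs backwards, incorporating radioactive pyrophosphate into ATP. A working domain that barely reverses can stay at background, so your order may be missing a precursor. How often this happens is unknown, but you can check directly.

Put domain four through the entire panel using hydroxylamine trapping, which requires only forward chemistry. Incubate 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8, for 16 hours at 30 °C. Add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm. Subtract each substrate's enzyme-free blank and pursue the strongest hit clearly above the no-amino-acid control.

Confirm by intact mass on a construct carrying its phosphopantetheinylated thiolation domain. Use about two equivalents of amino acid and ATP, since excess can attach several residues and obscure the expected gain of amino acid mass minus 18.01 Da. Then place your order.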